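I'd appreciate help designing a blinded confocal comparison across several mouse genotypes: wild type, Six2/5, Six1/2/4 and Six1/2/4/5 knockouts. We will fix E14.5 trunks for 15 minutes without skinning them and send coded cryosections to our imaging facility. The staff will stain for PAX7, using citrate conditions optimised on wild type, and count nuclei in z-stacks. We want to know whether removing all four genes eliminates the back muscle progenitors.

Run a pilot before coding the slides. Citrate is suitable for your first three genotypes, but in the quadruple knockout it can miss cells that show up after cold acetone. Although the evidence is thin, that error could turn a severe reduction into an apparent elimination, and optical sectioning won't recover unlabelled nuclei.

Keep dissection, skin handling and fixation uniform. From quadruple knockouts and controls, give the facility neighbouring sections for three conditions: its citrate retrieval, 10 minutes in −20°C acetone followed by a 10-minute air-dry, and the two combined. Ask for blocking in 0.5% Triton with 5% horse serum, no-primary slides, and constant confocal settings. A real gain consists of nuclear staining missing from both citrate-only and no-primary stacks.

Expect few cells even under the best condition. If all conditions are blank, withhold the word "eliminates" until an independent progenitor marker agrees.

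If either acetone condition gives a gain, have the entire coded series stained that way. If neither does, let the facility keep its protocol.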